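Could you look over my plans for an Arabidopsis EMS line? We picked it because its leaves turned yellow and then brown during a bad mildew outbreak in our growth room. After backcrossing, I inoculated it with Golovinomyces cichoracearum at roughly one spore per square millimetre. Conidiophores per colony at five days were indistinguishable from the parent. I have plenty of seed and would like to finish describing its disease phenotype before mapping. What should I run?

Matching counts like yours can arise when a plant responds late and its response depends on how much fungus lands on it. The outbreak probably delivered many spores, bringing necrosis on quickly. Your test delivered few, so the colonies may have had healthy cells to feed on right up to harvest. The line could still be resistant.

The decisive experiment is to apply about 100 conidia/mm² and measure conidiophores per mm² of leaf at seven days.

Grow the line and its parent for three weeks, then inoculate them side by side, with agar-coated coverslips between the pots to verify the dose. Hold back uninoculated plants to make sure the browning requires infection. Give another group about 1 conidium/mm², following hyphal length through day four and conidiophores per colony on day five.

Watch the heavily inoculated plants daily. Day seven suits lesions that begin around day four. Otherwise, treat this run as a pilot and sample about three days after onset. Take one leaf from each of ten or more plants per genotype, photograph it to quantify green, yellow and brown tissue, and stain it with trypan blue.

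Choose five random 0.16 mm² fields on each leaf, even if they fall on dead or bare patches. Add up the mature conidiophores and divide by 0.8 mm². That gives one replicate value per plant without having to separate overlapping colonies. Confirm the outcome with a fresh inoculation.

Lower sporulation here, with normal early growth, would point to late resistance without establishing necrosis as its cause. Equal counts are convincing only if lesions were well established beforehand. The evidence for these exact settings is narrow, so before attributing anything to dose, compare line and parent by area at 1, 20 and 100 conidia/mm² on both days five and seven.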